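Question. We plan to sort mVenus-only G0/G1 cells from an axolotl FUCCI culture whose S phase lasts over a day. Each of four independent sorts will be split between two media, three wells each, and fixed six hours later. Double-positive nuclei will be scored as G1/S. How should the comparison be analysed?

Model answer. Sorting stress is a natural worry, but both media receive cells from the same sort. Naming a stage from one signature is riskier, because other stages sharing it inflate the count. Axolotl FUCCI can become double-positive again at G2/M. Laboratories disagree on this, so freely cycling samples need checking with EdU spanning G2, where labelled double-positives are G2/M and unlabelled ones G1/S.

That error requires cells that have finished replication. These all start in G0/G1, and six hours cannot carry them through a day-long S phase. There are no G2/M cells to miscount.

Score the double-positives as G1/S, average the three wells for each medium within each sort, and compare the four pairs, treating the sort as the replicate.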